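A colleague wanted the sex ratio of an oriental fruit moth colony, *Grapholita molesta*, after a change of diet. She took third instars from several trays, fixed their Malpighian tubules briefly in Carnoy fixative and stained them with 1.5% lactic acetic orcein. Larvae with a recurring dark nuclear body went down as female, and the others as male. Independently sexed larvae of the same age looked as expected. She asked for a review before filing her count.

Her reading is sound. The body is made of W chromosome copies, and the question for a reviewer is whether females could have failed to show it. That risk arises in the very large nuclei of some older larvae. In fifth instars the body is relatively small in *G. molesta*, and it can be missing altogether in *Lobesia botrana*. Doubtful negatives at that age call for a look at the gonads. She used third instars, however, when the body in her species is clear.

The review therefore only needs to follow the ordinary steps.

1. The preparation should preserve the nuclei and make condensed chromatin stand out. Her brief Carnoy fixation and 1.5% orcein stain are the usual way to achieve this.
2. The controls should match the sample in species and stage, and their sex should be known by other means. Hers meet both conditions, with the body present in females and absent in males.
3. Each call should rest on many nuclei, so that debris or one damaged cell cannot decide it. Looking for a recurring body, as she did, serves that purpose.
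4. A consistent body should be entered as female. Its absence from a readable slide should be entered as male when the control females reliably show it, as hers do.
5. The female fraction should be calculated as F/N, where F is the number of females and N is the number of larvae examined. She should state N and the instar beside the result.

The count can be filed as it stands. It needs no adjustment for missed females, and rearing another batch to pupation is unnecessary. Her confidence comes from the suitable stage and the matched controls, and it would be equally justified whether or not the ratio fell near 1:1.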